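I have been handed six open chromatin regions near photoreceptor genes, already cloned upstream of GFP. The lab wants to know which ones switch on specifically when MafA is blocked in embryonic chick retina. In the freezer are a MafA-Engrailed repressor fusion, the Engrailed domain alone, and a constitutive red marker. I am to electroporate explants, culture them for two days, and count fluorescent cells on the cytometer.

My first thought is to test each region, fusion against repressor alone. But a fusion can lift unrelated enhancers about 2- to 4-fold, so all six could pass without responding specifically. An enhancerless plasmid would probably stay dark either way and only tell me about leakiness.

What I need most is an enhancer from another retinal cell type, in my backbone, under both effectors. I will try a ganglion-cell element, provided it is countable at harvest and MafA controls neither it nor those cells. I will also add known induced and repressed reporters and run four retinas per condition in two independent experiments.

For each reporter, F is the mean percentage of red cells that are green with the fusion, divided by that with the repressor alone. Then S = F(candidate) / F(reference). I will call a region specific only if it rises significantly and S is clearly above 1 both times. Anything tracking the reference is indistinguishable from background, whatever its p-value. The 2- to 4-fold estimate rests on little evidence, so I will rely on my own measurement.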